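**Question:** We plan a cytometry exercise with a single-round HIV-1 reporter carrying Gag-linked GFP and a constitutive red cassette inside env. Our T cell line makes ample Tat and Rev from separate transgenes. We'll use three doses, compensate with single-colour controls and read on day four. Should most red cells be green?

**Best answer:** Spillover is the usual worry, but your compensation controls cover it.

Replacing something that has two roles can spoil both. A bacterial kinase mutation meant only to prevent phosphorylation, for example, probably breaks a subunit contact too. Your cassette sits in the tat/rev intron, where it can deplete Tat and Rev and fake latency. Results are mixed, so people measuring latency should check those RNAs, prefer a cassette past the second exons even without Nef, and match total infection because latency falls with dose.

But the artefact requires the reporter to depend on its own Tat and Rev, and yours gets both from the cells. Expect mostly double-positive cells among the red ones, with little dependence on dose, and go ahead as planned.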